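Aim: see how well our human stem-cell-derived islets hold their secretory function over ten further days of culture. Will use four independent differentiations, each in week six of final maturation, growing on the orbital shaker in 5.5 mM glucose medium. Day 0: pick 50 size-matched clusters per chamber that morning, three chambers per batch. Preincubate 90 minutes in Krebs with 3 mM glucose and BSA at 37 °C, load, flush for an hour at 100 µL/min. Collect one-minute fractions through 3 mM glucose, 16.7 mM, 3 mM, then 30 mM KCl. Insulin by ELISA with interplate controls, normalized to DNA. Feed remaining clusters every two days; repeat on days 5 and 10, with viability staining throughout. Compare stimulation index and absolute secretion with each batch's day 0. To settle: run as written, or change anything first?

A comparison across ten days requires the clusters to enter each assay in a similar state apart from their age. The perifusion itself looks sound. Ninety minutes in low glucose followed by an hour of flushing should clear residual insulin and let handling effects settle, while one-minute fractions resolve the response and KCl tests release by direct depolarization. Interplate controls address ELISA drift.

Changes in cluster size or survival could distort absolute secretion, but size matching, DNA normalization and viability staining cover these reasonably well. Continued maturation beyond week six might improve secretion, although that would be a real part of the time course rather than an artefact.

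The feeding calendar is harder to dismiss. Feeding every two days from day 0 puts medium changes on days 2, 4, 6 and 8. The day 5 clusters are therefore sampled about 24 hours after feeding, whereas the day 10 clusters are sampled after about 48 hours, or just after a fresh feed. The interval before day 0 is unspecified. This matters because medium starting at only 5.5 mM glucose can lose a substantial share over two days, depending on cell density, and beta cells adjust their metabolism, insulin stores and responsiveness to recent glucose exposure. The Krebs preincubation reduces acute carryover but may not reverse a day of adaptation. Even a small shift in basal secretion moves the stimulation index considerably, so feeding history could appear as a rise or dip on day 5. All four batches would share this pattern, and comparison with their own baselines would not remove it.

Make one change before starting: give a complete medium change at the same interval, such as 24 hours, before each of the three assays, including day 0. Otherwise, run as written. The calendar mismatch is certain, while the size of its effect is not, but the risk of mistaking a feeding response for a change in function is credible enough to justify the adjustment.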